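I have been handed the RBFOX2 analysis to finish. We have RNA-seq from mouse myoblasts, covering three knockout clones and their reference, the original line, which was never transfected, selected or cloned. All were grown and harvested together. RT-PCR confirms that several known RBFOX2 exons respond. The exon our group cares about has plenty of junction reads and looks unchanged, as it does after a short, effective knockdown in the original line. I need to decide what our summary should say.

A knockout comparison measures only the effect of the protein that the reference cells actually contain. That becomes a problem when the reference is a clone taken through Cas9 selection, since such a clone can keep a visible band while making a small share of the usual amount. An exon that needs the full amount could then look identical in both groups.

Our reference, though, is the parental line itself. Its RBFOX2 level is the very level I am asking about, so these samples already span normal to none. I have no reason to screen control clones or build a dose series.

I will run the standard analysis. For each sample I will calculate inclusion as included/(included + skipped), averaging the two inclusion junctions, and report the difference between groups with its confidence interval. The known exons show that we can detect regulation, and the short knockdown argues against the knockouts having adapted. Provided the interval is tight, my summary will say that RBFOX2 has little influence on this exon in myoblasts under our culture conditions.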